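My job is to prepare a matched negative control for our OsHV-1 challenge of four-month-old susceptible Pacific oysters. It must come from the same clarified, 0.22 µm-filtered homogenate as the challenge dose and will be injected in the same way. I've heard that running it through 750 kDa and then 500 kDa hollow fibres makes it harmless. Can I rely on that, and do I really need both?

Stopping at 750 kDa won't do. Roughly one genome in twenty comes through, and that material kills oysters like ours. Starting from millions per injection, I would still be giving my controls a hundred thousand or so.

After both modules, the qPCR signal is a trace at most and injected oysters are not killed. That makes the pair a sound starting point, though our cartridges and homogenate could behave differently. Nor can I infer that the 500 would suffice alone, since in the pair it meets a load already cut twentyfold.

I'll take about 10 ml of undiluted feed through both, make the fractions up to their initial volume, and assay feed, retentates and final permeate by qPCR, converting to genomes per oyster. Next I'll inject 100 µl of permeate into animals from our batch, with feed and seawater groups beside them, record deaths and run qPCR on the survivors.

If the feed kills and the permeate group stays as healthy and uninfected as the seawater group, that preparation becomes our control.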